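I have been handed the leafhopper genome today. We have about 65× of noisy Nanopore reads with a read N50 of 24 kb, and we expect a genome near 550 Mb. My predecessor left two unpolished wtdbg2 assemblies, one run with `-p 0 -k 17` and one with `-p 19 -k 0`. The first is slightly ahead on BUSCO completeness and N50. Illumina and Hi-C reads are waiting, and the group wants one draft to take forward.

Ordinary and homopolymer-compressed k-mers, which these two runs used, can recover different genes and break in different places, probably because they detect different read overlaps. If I simply keep the leader, I may discard genes and joins that it lacks.

So I will first compare BUSCO identifiers from identical searches. The number complete only in the second run, divided by the number searched, is my rough ceiling on the completeness gain. I will also align the drafts to find contigs spanning breaks. If the second adds neither genes nor joins, I can drop it.

Otherwise I will run quickmerge with the more complete draft as query, `-ml 10000`, and `-l` near the other draft's N50. The result could beat both, but the evidence is thin, so I will compare all three unpolished, alongside a Flye assembly. Since false joins also raise N50, I need better completeness as well as contiguity, little extra duplication and a size near 550 Mb. Polishing, purging and scaffolding come afterwards.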